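On a quick reading, I'd have taken a ChIP-seq peak as proof of bound protein. The method counts DNA captured along with a protein, but some sites yield extra DNA even before capture, probably because they fragment and are recovered more easily. Sequencing the starting material exposes this. My general note is that ease of detection can pass for abundance.

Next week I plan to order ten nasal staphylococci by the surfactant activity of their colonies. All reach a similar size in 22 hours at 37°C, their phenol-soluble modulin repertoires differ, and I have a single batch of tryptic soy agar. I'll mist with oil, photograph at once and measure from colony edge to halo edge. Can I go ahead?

My signal also has to reach the place where I detect it, and anything that eases the trip will inflate it. Halo width corresponds to the read count, activity to bound protein, and mobility on agar to easy DNA recovery. Poorly soluble modulins probably stay close to home, so I could put my most active colony halfway down the list.

The match breaks down at the remedy. I have no equivalent of starting DNA to divide by, so I need a separate measurement that doesn't involve crossing agar.

I'll pair every halo with drop spreading. From a parallel, unsprayed plate, each colony goes into 500 µL of sterile water for 10 seconds of vortexing. I'll set 20 µL on Parafilm and measure its width after a minute, beside water and 1% SDS, for three independent cultures. If a small halo comes with a wide drop, I'll retest it, then report the drop as recoverable activity and the halo as reach.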